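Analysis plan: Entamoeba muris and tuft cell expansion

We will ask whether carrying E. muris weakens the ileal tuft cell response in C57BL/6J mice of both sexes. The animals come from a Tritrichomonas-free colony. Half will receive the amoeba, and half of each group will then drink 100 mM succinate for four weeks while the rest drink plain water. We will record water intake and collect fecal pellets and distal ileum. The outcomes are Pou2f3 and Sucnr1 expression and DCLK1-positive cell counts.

The groups will be compared directly, with fecal qPCR used to confirm colonization status.

Feces can mislead when live Tritrichomonas supplies the stimulus. A competitor may then shrink the cecal population without changing shedding, so that a smaller stimulus is mistaken for host suppression. These mice have no Tritrichomonas, and their stimulus comes from the water bottle at a set concentration. There is no cecal Tritrichomonas burden to measure or adjust for.

1. We will extract DNA from about 150 mg of feces, with bead-beating before and after five minutes at 95°C. Ribosomal DNA qPCR will confirm that the amoeba is present only in the assigned mice and that the colony's status has held. Pellets are adequate for these yes-or-no questions.
2. We will compare water intake between groups to verify similar succinate exposure.
3. We will normalize ileal Pou2f3 and Sucnr1 to a stable reference gene and analyze them on a log scale.
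4. A reader blinded to group will count DCLK1-positive cells along a whole distal intestinal roll. Gut length will also be recorded.
5. Each outcome will be fitted against succinate, amoeba status, their interaction and sex, with cage as a random effect. The interaction is the primary result, because it estimates how much the amoeba changes the response to succinate.
6. We will also display the sexes separately, since counts may increase chiefly in females and gut length chiefly in males.

A smaller succinate-induced increase in amoeba carriers, given similar intake, will be read as evidence that the amoeba reduces the response to supplied succinate. Similar increases will be reported as preserved responsiveness at this dose, with confidence intervals. Because 100 mM is a strong stimulus, that outcome would not exclude partial inhibition, which a lower dose could test.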